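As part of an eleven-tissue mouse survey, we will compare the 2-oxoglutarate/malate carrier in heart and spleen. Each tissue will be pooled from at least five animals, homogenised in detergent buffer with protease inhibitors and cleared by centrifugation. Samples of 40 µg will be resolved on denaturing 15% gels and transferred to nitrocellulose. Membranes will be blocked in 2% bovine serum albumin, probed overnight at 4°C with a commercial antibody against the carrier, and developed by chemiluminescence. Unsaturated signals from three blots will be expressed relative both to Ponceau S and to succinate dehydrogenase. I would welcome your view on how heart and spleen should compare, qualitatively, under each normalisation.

Heart should give a much stronger carrier signal than spleen relative to Ponceau S, because mitochondria make up far more of its total protein and it relies heavily on the malate–aspartate shuttle. Succinate dehydrogenase is also much richer in heart, so dividing by it should remove much or all of that difference.

Cross-reaction could complicate this, since many related carriers run at roughly 30–35 kDa. To overturn the pattern, though, the antibody would have to bind strongly to something enriched in spleen. These relatives share only modest sequence identity, and the most abundant, the ADP/ATP and phosphate carriers, also track mitochondrial content and favour heart. Some binding to them would alter the numbers without changing this qualitative comparison.

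The expectation therefore stands. Heart should clearly exceed spleen per unit of total protein, while the two should be much closer relative to succinate dehydrogenase, with spleen possibly matching or exceeding heart. That convergence would mean that heart's excess mainly reflects its greater mitochondrial content.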